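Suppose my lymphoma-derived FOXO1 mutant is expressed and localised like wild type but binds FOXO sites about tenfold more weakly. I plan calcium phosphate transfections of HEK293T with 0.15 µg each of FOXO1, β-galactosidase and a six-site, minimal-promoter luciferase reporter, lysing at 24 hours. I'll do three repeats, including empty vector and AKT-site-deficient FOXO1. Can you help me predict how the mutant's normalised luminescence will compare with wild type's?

Expect the mutant to give clearly lower normalised luminescence than wild type, probably by severalfold and possibly approaching the empty-vector level. The likely order is AKT-site-deficient FOXO1 highest, followed by wild type, your mutant and empty vector.

A minimal promoter does little by itself, so the signal depends mainly on FOXO1 occupying the upstream sites and recruiting coactivators. With expression and localisation equal, tenfold weaker binding means less occupancy and less transcription. The AKT-site-deficient protein should be strongest because it escapes the phosphorylation that keeps much of wild-type FOXO1 in the cytoplasm of serum-fed cells.

The drop need not be exactly tenfold. As a rough illustration, if wild type occupies a site half the time, the mutant would occupy it about 9% of the time, a five- to sixfold difference. High nuclear concentrations would narrow that gap, while synergy among the sites could widen it. Endogenous FOXO proteins and basal transcription also set a floor under the signal.

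Could six tandem sites be creating a difference that natural promoters would not show? They can alter its size, but the underlying defect is weaker recognition of the FOXO motif, which direct natural targets also use. The reporter is reading out a real property of the protein, so its artificial design does not change the prediction.

For each well, divide background-subtracted luciferase by β-galactosidase activity, then express the result as fold induction over empty vector from the same experiment. Compare mutant and wild type on log-transformed values, treating the three independent transfections as paired replicates. A consistent reduction would support the conclusion that the mutation impairs transcriptional activation through FOXO sites.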